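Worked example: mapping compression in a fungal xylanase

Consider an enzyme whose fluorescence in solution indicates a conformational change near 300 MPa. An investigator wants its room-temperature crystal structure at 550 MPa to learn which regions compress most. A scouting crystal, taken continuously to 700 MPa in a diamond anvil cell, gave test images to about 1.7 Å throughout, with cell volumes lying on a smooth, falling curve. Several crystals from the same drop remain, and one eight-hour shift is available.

The schedule depends on whether the crystal loses order on the way to the target. Some crystals stop diffracting at a conformational transition, probably because rapid compression leaves a mixture of conformers. Such crystals may benefit from a night well below the transition before going higher.

Here the scouting crystal passed the target with its resolution intact and no break in its volume curve. The fluorescence change does not override that observation, because packing shifts conformational equilibria. Ordinary steady compression is appropriate, and the work can proceed within the shift.

First, stabilize the crystals in the medium used for scouting. Keeping the medium and crystal form the same ensures that the scouting run remains a fair guide.

Second, collect an ambient data set in that medium. Components such as concentrated PEG can bind to a protein and order its loops, so a reference from another solution could confuse solvent effects with pressure effects.

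Third, load a fresh crystal with a pressure marker, such as a ruby chip, and raise the pressure to 550 MPa at about the scouting rate. Take occasional brief exposures to confirm that the cell follows the known curve, while limiting radiation damage.

Fourth, wait until successive readings of pressure and cell dimensions agree, and collect the full data set. Measure the pressure again afterward to detect drift.

Finally, refine both structures by the same procedure. Calculate the fractional contraction of the cell as (V₀ − V)/V₀, where V₀ is the ambient volume. Because the cell includes solvent, locate compression within the protein by comparing internal Cα distances and cavity volumes, and disregard differences smaller than the coordinate uncertainty allows.

The result describes how the enzyme compresses in this lattice. It should not be presented as the structure of the state detected in solution.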